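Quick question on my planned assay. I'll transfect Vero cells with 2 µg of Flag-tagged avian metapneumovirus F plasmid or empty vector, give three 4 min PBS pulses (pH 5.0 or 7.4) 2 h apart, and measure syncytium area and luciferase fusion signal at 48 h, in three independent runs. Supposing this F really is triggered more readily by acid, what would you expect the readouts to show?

I'd expect larger syncytia and a higher luciferase signal in F-transfected cells pulsed at pH 5.0 than at pH 7.4, with empty vector near background at both. Could acid simply put more F on the surface, though? Both groups get the same DNA dose, and exposure totals only twelve minutes, with hours of recovery in medium. That is enough to trigger protein already on the membrane, but unlikely to raise its synthesis or delivery appreciably. If anything, acid stress would briefly slow both. So I'd stay with the prediction: more fusion after acid on both readouts, reflecting easier triggering, possibly with some baseline fusion at neutral pH.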